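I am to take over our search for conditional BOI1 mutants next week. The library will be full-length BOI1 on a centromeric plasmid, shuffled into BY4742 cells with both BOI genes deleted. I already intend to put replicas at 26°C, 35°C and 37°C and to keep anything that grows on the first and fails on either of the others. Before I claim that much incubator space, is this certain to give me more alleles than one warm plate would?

No, it isn't certain. What I can rely on is that boi1-1, boi1-2 and boi1-3, in this background and this kind of construct, allow growth at 26°C, fail at 35°C and allow fairly good growth at 37°C. Two days on replicas at 26°C and 35°C works for finding full-length Boi1 mutants, whereas 37°C alone would let those three slip past.

What I can't predict is the content of my library. How many extra alleles a second warm plate brings is unsettled, so running both is the sensible first attempt, with no promised yield.

Still, the costs are lopsided. An unnecessary replica wastes some agar and shelf space, but a discarded mutant never reaches the retest. A small pilot won't settle the matter either, since hits may be so scarce that an empty result tells me little.

I'll book all three incubators for the entire library and score at two days. Every candidate will then be spotted in dilutions next to wild type at 26, 30, 35 and 37°C to set its working temperature.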